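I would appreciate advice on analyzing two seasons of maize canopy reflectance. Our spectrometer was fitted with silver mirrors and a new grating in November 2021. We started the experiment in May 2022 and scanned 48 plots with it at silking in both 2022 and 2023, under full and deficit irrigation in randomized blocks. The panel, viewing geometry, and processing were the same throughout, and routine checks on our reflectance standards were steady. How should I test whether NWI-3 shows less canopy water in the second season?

You can compare the seasons directly. A change of mirrors or grating matters when it falls between the datasets, because it can move 970 nm indices despite white referencing. That calls for side-by-side canopy readings with both configurations. Your refit came before the first scan, so both years were measured with the same stable optics and need no conversion.

1. Work out (R970 − R880)/(R970 + R880), keeping one mean per plot per year.
2. Fit a mixed model with year, irrigation, and their interaction as fixed effects. Include block as a random effect, along with plot if you reused the same plots.
3. Inspect the residuals, then estimate 2023 minus 2022 for each irrigation regime, with confidence intervals. A positive estimate points to less canopy water in 2023.
4. Present the estimates alongside rainfall and canopy cover, since a smaller canopy also holds less water.

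If the interaction is substantial, lead with the separate estimates, because an overall year mean would hide how the regimes differed.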